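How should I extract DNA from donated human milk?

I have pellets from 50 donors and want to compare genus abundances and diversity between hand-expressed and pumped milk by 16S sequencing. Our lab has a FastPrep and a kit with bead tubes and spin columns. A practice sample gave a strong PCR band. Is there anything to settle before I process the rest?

Most people would beat at full power and trust that band. However, cow milk can amplify well after beating alone while Staphylococcus, Streptococcus and Shannon diversity come out low, probably because some walls survive.

Give your pellets 30 minutes with lysozyme and mutanolysin, then 30 with proteinase K, before the beads and column. Full power isn't automatically best, either. Digest a known whole-cell mixture containing both genera, Corynebacterium and Gram-negatives, beat portions gently or hard, and keep the more accurate setting.

Labs report mixed results, so check digested against undigested replicates of your human milk.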